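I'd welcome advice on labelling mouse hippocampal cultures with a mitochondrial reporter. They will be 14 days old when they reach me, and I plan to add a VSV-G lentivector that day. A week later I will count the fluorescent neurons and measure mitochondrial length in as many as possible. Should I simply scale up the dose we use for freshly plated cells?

Try a small hyaluronidase pilot before spending more vector. In established rat cortical cultures, this enzyme increases the proportion of neurons transduced. The probable obstacle is the matrix that builds up around maturing neurons, which a larger vector dose would not remove. Your species, brain region and culture age all lie outside the conditions where benefit and safety are known, and the gain seems to fade with age.

Dissolve bovine testicular hyaluronidase (Type I-S) just before use. Add it to sister wells at 0, 10 and 30 U/mL alongside your normal vector dose, and allow at least two days of exposure. In rat cortical cultures those amounts alone add no detectable death, whereas 100 U/mL kills cells in younger ones, so stop at 30.

Assess death on the third day. On the seventh, measure neuron survival, the fraction of neurons fluorescing and mitochondrial length. Proceed with the smallest dose that labels usefully more neurons while leaving survival and mitochondrial length unchanged. If there is no such dose, work without the enzyme.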